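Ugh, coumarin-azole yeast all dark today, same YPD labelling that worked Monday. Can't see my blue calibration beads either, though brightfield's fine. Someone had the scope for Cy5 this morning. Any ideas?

The scope is almost certainly still set up for Cy5 somewhere along the light path. Your beads don't depend on the labelling, so leave the protocol alone and use them to troubleshoot.

Most likely the wrong cube or emission filter is in place, or the UV/violet line is switched off or at zero power. Reload your configuration, or copy the settings from Monday's image metadata, then check the hardware itself. Someone may have swapped your cube for the Cy5 one while the software still says DAPI, and a separate filter wheel can be left on far red.

The quickest test is to hold white paper at the stage with your channel on, without looking into the beam. It should glow blue. Red light means you're still on Cy5 excitation. No light means the source, a shutter, a neutral density filter or a mismatched cube is blocking you, so check that the lamp or LED is on, its light guide is seated and the turret has clicked home. If other colours come through and yours doesn't, concentrate on that line and its filters.

If the paper does glow, the problem is on the detection side. Check the emission filter, pull out any DIC analyser or image splitter, and make sure your channel uses the same camera and port as brightfield. Then reset exposure, gain and display scaling, since a range left from a bright sample can make a good image look black.

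If ten minutes of that gets you nowhere, restart the hardware and software (letting a mercury lamp cool before relighting), and ask this morning's user what they changed. Failing that, call whoever looks after the scope and borrow another with a DAPI channel.

Keep the yeast in the dark meanwhile, and save some unlabelled culture so you can label afresh if this drags on for more than an hour. Once the beads look as they did on Monday, your cells very probably will too.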